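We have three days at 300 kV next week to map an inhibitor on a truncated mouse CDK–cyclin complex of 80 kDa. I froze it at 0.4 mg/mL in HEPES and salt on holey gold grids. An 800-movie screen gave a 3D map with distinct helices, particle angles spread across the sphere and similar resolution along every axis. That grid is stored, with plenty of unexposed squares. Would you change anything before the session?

Load the grid you screened and collect untilted as planned. Small CDK–cyclin complexes run into trouble when most particles present one face, probably through contact with the air–water interface. That produces clustered angles and a streaked map, and it would justify refreezing with about 200 µM of a lysine-rich additive peptide. Your angles cover the sphere and your resolution is even, so this specimen does not have that problem. An additive would introduce another possible source of density, while tilting would lengthen the path through the ice.

Choose unexposed squares with ice like that in your screen. Use pixels of about 0.5 Å, a total exposure of 70 electrons/Å² and an underfocus range of 0.8–1.8 µm. Use the whole booking, since a particle this small may need tens of thousands of movies to show fine ligand detail.

Keep live processing running to follow ice quality, particle counts and resolution. Then classify and refine normally, and fit the inhibitor once the surrounding side chains are clear.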